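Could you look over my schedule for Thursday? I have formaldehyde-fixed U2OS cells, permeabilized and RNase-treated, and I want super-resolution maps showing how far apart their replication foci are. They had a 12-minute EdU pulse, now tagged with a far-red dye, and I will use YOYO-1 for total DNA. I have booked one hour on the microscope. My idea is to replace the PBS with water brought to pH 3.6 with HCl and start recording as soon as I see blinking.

Start five hours earlier and drop the HCl exchange. You might expect water to swell nuclei, but that sudden pH drop can shrink them by around 40% in volume within ten minutes, fixed or not. Your foci would move tens of nanometers closer, and you would get more background and faster bleaching. That size estimate is provisional, so include the check below.

1. Give the cells 45–60 minutes in about 12 nM YOYO-1, wash, and take confocal stacks in PBS.
2. Mix PBS with 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase, and seal the cells in it immediately. The enzyme makes acid gradually, which is much gentler. An old batch would act like your HCl.
3. Monitor a spare chamber. It should pass pH 4 around hour three and level off near 3.7 by hour five.
4. Image isolated flashes near 490 nm at 1–2 kW/cm² when about a fifth of the fluorescence remains.
5. Compare volumes, focus spacing and focus counts in repeat stacks of those nuclei. Expect about 10% fewer detected foci, so slightly longer distances need not mean swelling.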